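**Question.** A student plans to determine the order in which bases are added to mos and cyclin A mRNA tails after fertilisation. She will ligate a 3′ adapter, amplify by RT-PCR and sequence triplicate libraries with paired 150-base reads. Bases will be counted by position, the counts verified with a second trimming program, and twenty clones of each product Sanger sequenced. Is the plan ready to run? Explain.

**Model answer.** All her checks lie downstream of a single way of preparing the sample. Whatever that preparation contributes is passed to each of them, so their agreement overstates how secure the result is. In brain scans under ketamine, for instance, a whole group can show mainly increased connectivity with one noise-removal procedure and mainly decreased connectivity with another.

Her common step is ligation followed by PCR. The second program tests trimming, and the clones test sequencing and read processing, but neither escapes that step. Amplicon sequencing can show uridine matching adenosine at the start of tails when other methods show little or no enrichment. The cause has not been identified. She could thus infer that uridine is added first from a largely technical signal.

The plan needs an independent preparation before it is ready. She should make ribodepleted RNA-seq libraries at the same stage and obtain a few dozen junction-spanning reads for each transcript. She should then ask separately whether non-A bases occur, how often and where. If junction uridine replicates, she can inspect single reads for U followed by A. If it doesn't, she should label it a possibly technical amplicon finding and infer no order of addition.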